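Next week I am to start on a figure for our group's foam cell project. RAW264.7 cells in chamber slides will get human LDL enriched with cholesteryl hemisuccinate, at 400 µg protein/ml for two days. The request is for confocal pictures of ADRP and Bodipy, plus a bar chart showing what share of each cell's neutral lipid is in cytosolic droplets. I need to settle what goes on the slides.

I can expect handsome ADRP rings, but they won't settle that percentage. Under this treatment the cells build up large endolysosomal deposits, probably their main store, and crediting every ring to droplets may make the bar too tall. What people see varies by lab, so our slides have to answer it.

That means LAMP-2 goes in the same chamber as ADRP and Bodipy, once I've verified a permeabilization that spares all three. I'll reserve chambers for acetylated and native LDL, keep serum throughout and watch for hemisuccinate toxicity.

On single-slice line scans, LAMP-2 rising at both edges of the lipid marks an endolysosome. ADRP on those same outlines would make it unreliable alone, while ADRP elsewhere would mean a second population.

I'll start by trying a LAMP-2 cutoff that keeps the acetylated LDL droplets negative. The droplet share is then ADRP-positive, LAMP-2-negative Bodipy volume divided by the cell's whole Bodipy volume. I'm making the chart a stacked one, with separate segments for double-positive and unresolved lipid.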